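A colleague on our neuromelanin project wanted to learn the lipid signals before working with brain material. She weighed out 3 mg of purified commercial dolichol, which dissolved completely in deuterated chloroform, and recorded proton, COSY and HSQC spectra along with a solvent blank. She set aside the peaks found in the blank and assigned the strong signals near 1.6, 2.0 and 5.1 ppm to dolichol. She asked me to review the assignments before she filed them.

Preparing one solution and assigning whatever the blank lacks is the usual approach, and its flaw is that a blank misses anything the sample brings with it. That matters for washed neuromelanin, of which only about 5% dissolves in DMSO. Loosely held traces can then rival the dissolved pigment, so its peaks should be assigned only after re-extracting the same pellet and measuring diffusion.

Her sample, however, was a purified compound, and all of it dissolved. The solution therefore has the same composition as the material she weighed. A trace impurity remains a trace and cannot account for the strongest signals. There is also no pellet to extract again.

Her approach is right, and the review needs only the ordinary checks. The integrals should be reasonable for dolichol, COSY should connect the 5.1 ppm proton with those at 2.0 ppm, and HSQC should place its carbon near 125 ppm. If these agree, she can file the assignments from this single preparation, noting the solvent used.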